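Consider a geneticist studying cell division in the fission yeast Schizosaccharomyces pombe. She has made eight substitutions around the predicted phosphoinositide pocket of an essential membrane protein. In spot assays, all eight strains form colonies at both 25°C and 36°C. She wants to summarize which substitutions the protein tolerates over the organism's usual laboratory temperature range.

Declaring all eight functional from 25°C to 36°C would claim growth at temperatures she never tested. Heat changes the cell as well as the protein. In budding yeast, mutants altered near a lipid pocket can fail at 35°C but grow at 37°C, perhaps because hotter cells contain more PI(4,5)P2. That evidence is narrow, and whether her protein behaves similarly must be checked directly.

She should spot serial dilutions of all eight strains, with wild type on every plate, at 25, 30, 34, and 36°C, measuring the actual incubator temperatures. Any strain that weakens and then recovers should be tested again. Its restrictive temperature is wherever it reproducibly grows worst. Meanwhile, her summary should report growth at the two tested temperatures and leave sensitivity unresolved.

If she later screens random mutants, both warm temperatures belong in the first round, and she should keep colonies that grow at 25°C but fail at either. An intermediate plate added during confirmation cannot reveal mutants that have already been thrown away.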